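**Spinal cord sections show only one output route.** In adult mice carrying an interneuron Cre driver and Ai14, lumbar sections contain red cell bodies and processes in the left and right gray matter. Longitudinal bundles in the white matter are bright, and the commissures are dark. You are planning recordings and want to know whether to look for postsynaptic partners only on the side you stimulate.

Both halves of the cord are red, so any branches arriving from across the midline would look local. The bright bundles offer no reassurance, because sparse crossing fibers can remain below detection. Before dropping either side, inject a strong Cre-dependent GFP AAV unilaterally, as extensively as you can without spillover. Allow three to four weeks, confirm that green somata are red and on one side, and search serial sections of the commissures and opposite gray matter. This caution rests on limited cortical evidence, so choose recording sites from your own tracing.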